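A quick reader of a DNA contact map might dismiss rare contacts between chromosomes as noise. In fact, they are so numerous that together they set where chromosomes lie. A model built without them can fold each chromosome plausibly while putting it in the wrong part of the nucleus.

Bacterial RNA sequencing can mislead just as discreetly. Short inserts turn up despite size selection on a gel, possibly by pairing with longer ones. Their reads run into artificial adapter sequence and fail full-length alignment, so sites making short RNAs are undercounted. In both cases, a filter removes one kind of real observation and leaves a believable remainder.

**Exercise**

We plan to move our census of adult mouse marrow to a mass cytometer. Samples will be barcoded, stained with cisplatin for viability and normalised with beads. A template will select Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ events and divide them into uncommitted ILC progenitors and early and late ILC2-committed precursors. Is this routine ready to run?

**Solution**

Three different classes must clear one threshold before any is counted. Whenever a class naturally lies below such a threshold, its share shrinks and the others swell. Here α4β7 selection acts like the contact cutoff or alignment requirement, and late precursors are the weak contacts or short inserts. The census would exaggerate the earliest stage while looking quite orderly.

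The template needs changing because α4β7 declines when IL17RB comes on and stays low as PD-1 disappears. IL18Rα, by contrast, remains through commitment. Leave α4β7 ungated and take Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ events. Count PD-1⁺ IL17RB⁻ cells as uncommitted, double positives as early, and PD-1⁻ IL17RB⁺ cells as late. Metal tags may resolve dim staining differently, so set boundaries with metal-minus-one controls and overlay α4β7 in a pilot. It should be high in the uncommitted fraction and low in the late one.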